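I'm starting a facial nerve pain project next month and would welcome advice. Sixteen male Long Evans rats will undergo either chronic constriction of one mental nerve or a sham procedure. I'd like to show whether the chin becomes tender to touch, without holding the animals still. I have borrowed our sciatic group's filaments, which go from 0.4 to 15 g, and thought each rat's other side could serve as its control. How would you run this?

I would change both your filaments and your control. The chin is accessible when a rat rears to eat from your hand, but expect thresholds of roughly 16–32 g in that state. Get a series of 1.6, 2, 4, 8, 15, 26, 33 and 40 g.

Also, the other side may become about half as sensitive within three weeks while the injured side stays put. You could mistake that gap for tenderness. Claim hypersensitivity only if the injured side drops against both its own baseline and your shams.

Set aside about 12 days to establish uninterrupted, upright eating of sweet biscuit from your fingers. Pull it away whenever a rat snatches, or you will confuse grabs with withdrawals. A cagemate can reassure a submissive animal. Take three baselines and verify that your filaments bracket them. Around 5% of rats may need excluding because they won't hand feed or keep reacting to the lightest filament.

Get approval for overnight fasting, work in the home cage the following morning, and feed afterwards. Leave out the day after surgery, and keep the fast and biscuit identical throughout.

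As the rat eats, apply 8 g squarely to one side of the midline until it barely bends. A flinch or quick jerk away means you go one filament lighter. Otherwise go heavier, treating slow turning and sniffing as curiosity. Retry anything uncertain. Collect six responses around threshold on each side, or enter 40 g with a flag if the rat never withdraws.

Your threshold is 10^(X + kδ) grams, with X the log10 final force, δ the mean log step of 0.20, and k from Dixon's table. If you lack that table, use the midpoint of a cumulative normal fitted to responses versus log force, with standard deviation δ.

This approach has little independent confirmation, so watch your own baselines and shams closely. You may find no mechanical effect. Consider counting grooming seconds for one minute after an ethyl chloride chin swab in fed, resting rats, including around day 11, because weekly checks could miss transient cold sensitivity.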